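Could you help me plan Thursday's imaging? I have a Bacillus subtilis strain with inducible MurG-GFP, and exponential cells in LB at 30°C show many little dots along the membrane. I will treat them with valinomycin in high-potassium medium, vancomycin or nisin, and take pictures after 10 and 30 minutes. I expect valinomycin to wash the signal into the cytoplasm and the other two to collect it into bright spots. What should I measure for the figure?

Expect bright spots with all three drugs. Valinomycin clusters fluid membrane domains, and MurG follows them while staying on the membrane, so counting spots will not separate your treatments.

In phase-dense cells, score large foci, small foci and cytosolic fluorescence separately. Valinomycin should leave small foci beside the large ones, although fewer by 30 minutes. Vancomycin should abolish the small foci, and nisin should also release MurG into the cytosol. These patterns are qualitative and rest on one drug per class, so check them against your own untreated and potassium-only controls.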